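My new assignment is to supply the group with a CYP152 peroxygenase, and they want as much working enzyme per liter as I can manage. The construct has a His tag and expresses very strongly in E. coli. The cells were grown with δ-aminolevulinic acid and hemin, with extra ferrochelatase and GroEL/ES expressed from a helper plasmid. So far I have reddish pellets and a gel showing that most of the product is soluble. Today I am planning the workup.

My instinct is to get it onto nickel quickly, but the gel only shows polypeptide, and the color only shows that some heme is present. At this expression level, around half the enzyme may be empty despite the supplements. Immediate purification would carry that apoprotein into my stock. Much of it will accept hemin in the lysate, so I should budget another day.

1. I will break the cells in 50 mM sodium phosphate, 300 mM NaCl and 20 mM imidazole at pH 8.0, and centrifuge.
2. I will precipitate nucleic acids with 0.1% (v/v) polyethylenimine, centrifuge, and reserve a little supernatant to purify untreated.
3. I will assay the rest and weigh out **0.02 mg of hemin per mg of total protein**, host proteins included. Each gram of protein thus takes 20 mg.
4. Following ordinary practice, I will dissolve the hemin freshly in minimal dilute NaOH, drip it in while stirring, and check the pH.
5. I will **leave the lysate for 16 hours**. Gentle mixing in the dark at 4 °C seems sensible.
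6. Next morning I will spin off the precipitate, bind the enzyme to Ni-NTA, wash at 50 mM imidazole, and elute at 250 mM.
7. I will desalt into 50 mM sodium phosphate and 300 mM NaCl, pH 7.5. Between them, the columns clear the spare hemin.

I can hope for about 1.5 times the holoenzyme, with occupancy leveling off near 75%. Repeating the incubation afterward is unlikely to help.

I will calculate the molar ratio of heme to enzyme from pyridine hemochromagen and Bradford assays. Stray bound hemin would inflate it, so I also want a Soret peak near 415-416 nm, a shift toward 390 nm with fatty acid, and turnover per heme. It is not established that activity rises in step with heme, so I will check against my untreated portion.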